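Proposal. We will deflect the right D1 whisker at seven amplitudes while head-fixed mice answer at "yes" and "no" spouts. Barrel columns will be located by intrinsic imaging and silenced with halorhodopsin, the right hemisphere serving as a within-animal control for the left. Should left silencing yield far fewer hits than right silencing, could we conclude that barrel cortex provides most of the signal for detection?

Review. The inference treats a targeted change as having only its intended effect. Yet parts commonly serve several ends, and the outcome reflects everything disturbed. Substitutions meant to hold a herpes protein in its native shape for imaging also cost it that shape, probably because the wanted and unwanted forms share a helix.

Here, the cortex carrying the whisker signal probably also helps keep rival downstream circuits in balance. Left silencing can therefore bias these mice toward "no", and right silencing toward "yes", even without a deflection. The control would move too, and a large difference in hits could accompany a slight sensory loss. Published findings conflict, so this needs testing in your preparation.

Please add simultaneous bilateral silencing, and compare all three conditions with laser-off trials at every amplitude, including zero. Match light per site, and confirm comparable suppression by recording. Fit logistic curves, reading the intercept as bias and the slope as sensitivity. Fitting unilateral data alone is no substitute, since it can miss a small slope loss. If the intercepts shift oppositely and cancel bilaterally, report the bilateral slope reduction as the sensory contribution.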